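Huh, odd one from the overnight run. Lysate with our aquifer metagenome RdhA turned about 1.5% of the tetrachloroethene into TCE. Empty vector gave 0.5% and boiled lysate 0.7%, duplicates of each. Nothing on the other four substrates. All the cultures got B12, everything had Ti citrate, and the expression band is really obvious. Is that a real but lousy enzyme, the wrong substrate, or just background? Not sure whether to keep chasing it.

My bet is background, but it deserves one more round. Cobalamin with Ti citrate dechlorinates PCE, and differing B12 carryover could explain that gap. Boiling is an imperfect control because it can release or trap cobalamin.

Run three independent, well-washed cultures at matched lysate protein, sampling at 0, 2, 6 and 24 hours. Include both existing controls, a mutant lacking a cluster-binding cysteine, and a known PceA expressed alongside.

- If yours tracks the mutant, or the activity passes through a 10 kDa filter, it's background.
- If activity survives anoxic desalting and consistently beats the mutant, it's probably real but poorly assembled. A strong band says nothing about folding or cofactors, so check the soluble fraction, then try btuCEDFB coexpression for B12 uptake in a ΔiscR host at 16 °C.
- If PceA also fails, fix the expression or assay before judging yours. If you're using stock BL21(DE3), which imports B12 poorly, try a trc promoter in DH5α, ideally with a high-copy btuCEDFB plasmid. This may not help every enzyme, so compare activity side by side.
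- If PceA works and yours is soluble and contains its cofactors, the wrong substrate becomes likely. Pick new candidates from its closest characterised relatives and the aquifer's contaminants.

Check the PCE stock for TCE too, since a trace matters at these conversions. I'd keep chasing if better cofactor loading lifts turnover to five or ten times background, and otherwise shelve it after one wider substrate screen.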